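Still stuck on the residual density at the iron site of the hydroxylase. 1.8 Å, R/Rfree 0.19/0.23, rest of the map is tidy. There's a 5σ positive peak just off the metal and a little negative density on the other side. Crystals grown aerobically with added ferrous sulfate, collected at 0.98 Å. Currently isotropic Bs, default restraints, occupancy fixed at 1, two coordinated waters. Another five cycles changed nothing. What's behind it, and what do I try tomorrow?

Most likely the iron is slightly misplaced or moving anisotropically. A positive and negative pair on opposite sides points first to position, and default restraints can hold a metal off its true centre however many cycles you run.

Tomorrow, check for nonbonded repulsion or unsuitable link distances at the iron. Loosen or correct those, move it towards the positive peak, and refine. Then make only the iron anisotropic, which is reasonable at 1.8 Å. Expect roughly 2.0 to 2.2 Å to histidines and waters, with carboxylates sometimes shorter. If its B is well above those of its ligands, refine occupancy too. Change one thing per run so you can see what helped.

If the pair survives, suspect two iron positions, since aerobic ferrous iron oxidizes and the beam reduces it again. Calculate an anomalous difference map with Friedel mates kept separate; iron still has about 1.5 electrons of anomalous signal at 0.98 Å. An elongated peak supports a split site, with occupancies summing to no more than one. Comparing early and late images tests for radiation damage.

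If positive density remains about 2 Å from the iron without anomalous signal, omit both waters and look for a partly occupied ligand from the mother liquor. A small leftover feature with sensible geometry can simply be reported.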